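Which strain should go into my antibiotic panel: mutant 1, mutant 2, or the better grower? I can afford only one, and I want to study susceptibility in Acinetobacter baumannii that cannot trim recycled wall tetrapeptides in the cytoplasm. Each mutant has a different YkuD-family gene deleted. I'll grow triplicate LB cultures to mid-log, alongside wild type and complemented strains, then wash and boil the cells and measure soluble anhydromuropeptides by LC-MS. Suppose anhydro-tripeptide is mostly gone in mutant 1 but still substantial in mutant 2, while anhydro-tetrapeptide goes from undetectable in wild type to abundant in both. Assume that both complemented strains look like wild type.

Anhydro-tetrapeptide appears in both mutants, so the choice would rest on the tripeptide, and that has two possible sources. One is the cytoplasmic trimming you care about. The other is the wall itself, where periplasmic YkuD-family enzymes can remove the fourth residue before a fragment is ever released and imported. A cell with no cytoplasmic trimming could therefore still contain plenty of anhydro-tripeptide, just as mutant 2 does.

Mutant 1 looks like the textbook block, with substrate up and product down. But losing a periplasmic enzyme could deplete tripeptide stems in the wall and send more tetrapeptide into turnover. An intact cytoplasmic enzyme ought to trim some of that, which counts somewhat in mutant 1's favour. However, boiling whole cells pools the periplasm with the cytoplasm, so you cannot tell whether the accumulated tetrapeptide ever reached that enzyme. Tripeptide is also consumed by later recycling steps, so a small pool need not mean that none is made.

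Your complemented strains make polar effects and secondary mutations unlikely, and matched mid-log triplicates deal with growth phase and ordinary noise. Yet complementation would work equally well whichever compartment the enzyme occupies. You could have flawless controls and spend your only panel on a wall-remodelling mutant. Growth is no guide either, since the defect you want might itself make cells sick.

What separates these possibilities is where each protein lives, and you can predict that in minutes from sequences you already have. Run both through signal peptide, lipoprotein and transmembrane prediction, making sure the annotated start codons have not clipped off an export signal. If just one lacks any export signal or membrane anchor, it is your likely cytoplasmic enzyme, and the tetrapeptide accumulation supports that role. If the predictions do not separate them, hold the panel until fractionation shows which is cytoplasmic.

Put in the mutant whose missing protein is cytoplasmic, even if that is mutant 2 with its leftover tripeptide, and even if it grows worse.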